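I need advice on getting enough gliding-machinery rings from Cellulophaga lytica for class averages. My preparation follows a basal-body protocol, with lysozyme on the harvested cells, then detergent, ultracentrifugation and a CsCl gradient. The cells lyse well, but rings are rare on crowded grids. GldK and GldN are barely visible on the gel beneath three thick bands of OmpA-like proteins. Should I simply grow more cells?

More cells would bring more contaminants too. Good lysis does not prove complete wall digestion, and leftover peptidoglycan probably ties those proteins into particles that accompany your rings.

Postpone the lysozyme. Extract with 1% dodecyl maltoside, clarify, and collect the 140,000 × g pellet. Resuspend it in the same detergent with Tris, 500 mM NaCl, 5 mM EDTA and 0.5 mg/mL lysozyme. After 15 minutes at 37 °C, ultracentrifuge again, which should leave the liberated proteins in solution. Take the pellet to your gradient. This is not widely tested, so keep half the cells for your current procedure and compare gels.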